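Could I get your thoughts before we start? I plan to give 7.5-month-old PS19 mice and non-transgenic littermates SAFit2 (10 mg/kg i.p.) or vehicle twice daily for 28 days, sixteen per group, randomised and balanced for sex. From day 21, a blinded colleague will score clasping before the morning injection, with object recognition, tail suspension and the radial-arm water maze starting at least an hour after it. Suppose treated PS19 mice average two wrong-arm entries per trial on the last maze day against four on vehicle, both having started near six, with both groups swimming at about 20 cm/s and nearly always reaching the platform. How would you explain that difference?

A drug acting on stress signalling could alter maze scores through activity or anxiety, and this matters in PS19 mice, which can develop motor impairment at this age. A mouse that floats or swims slowly may make fewer errors simply because it enters fewer arms. To halve errors that way, however, treatment would have to cause substantially less swimming or many unfinished trials. Both groups swim at about 20 cm/s and nearly always reach the platform, so neither applies. Their shared starting score of six also argues against a general reluctance to enter arms. The improvement emerges with training and concerns which arms are chosen.

Fewer errors could also reflect systematic searching. In a six-arm maze, visiting arms without repeats gives roughly two to two and a half errors without knowledge of the platform's position. Nothing given suggests that treatment would selectively induce this habit, but the entry sequences can settle it, since spatial learning should produce above-chance correct first choices from different start arms.

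Handling, injections and vehicle are matched, but treated mice differ both in having received weeks of SAFit2 and in having drug present during testing. Inhibiting FKBP51 strengthens glucocorticoid feedback and could aid learning in a stressful task without changing tau. This leaves the behavioural benefit intact while limiting claims about its mechanism. The non-transgenic groups will show whether the benefit is general or specific to the PS19 deficit.

The likeliest explanation is that SAFit2 improved spatial learning and memory in PS19 mice during treatment, with errors falling by about four against two on vehicle. Altered locomotion does not plausibly account for that difference. Attributing it to slowed tau disease would additionally require tissue measurements and, ideally, testing after washout.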